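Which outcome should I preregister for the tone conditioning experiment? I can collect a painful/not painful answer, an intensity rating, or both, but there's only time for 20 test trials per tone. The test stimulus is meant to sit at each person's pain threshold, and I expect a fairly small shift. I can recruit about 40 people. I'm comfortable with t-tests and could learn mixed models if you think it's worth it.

Preregister the intensity rating, since it picks up small shifts that never cross pain threshold. Use a 0 to 100 scale with 50 marked as just painful, so one response also gives you painful/not painful as a secondary outcome. Make the binary answer primary only if your claim is specifically that the tone turns non-painful sensations into pain.

A paired t-test on each person's mean rating per tone is enough, as a mixed model adds little in a balanced design. Forty people gives 80% power for a standardised paired difference of about 0.45, two-sided. An effect of 0.3 would need about 90, so state that limit in advance.

Counterbalance the tones and recheck threshold just before testing. If people set their own electrical level, it can hurt more at test, so pilot the real task and lower it if most trials are painful with both tones. If extinction is likely, preregister the first ten trials per tone as a secondary analysis.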